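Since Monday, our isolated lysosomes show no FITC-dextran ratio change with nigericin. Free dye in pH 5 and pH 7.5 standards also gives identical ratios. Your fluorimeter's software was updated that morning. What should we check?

Check the acquisition method first, because the update has probably reset a wavelength or changed how the ratio is calculated. Free dye should give a several-fold difference between pH 5 and 7.5, so the fault is in the measurement and your lysosomes may be fine.

The quickest test is to bypass the saved method and run manual excitation scans of both standards from 420 to 500 nm, with emission at 520 nm and fixed gain. At pH 7.5 you should see a strong peak near 490 nm, which drops sharply at pH 5, while the signal near 440 nm changes much less.

- If the scans differ properly, the method is at fault. Confirm that it excites at 490 and 440 nm (or your usual pair) and divides the correct channels. A ratio near 1.00 suggests the same wavelength is being read twice. Turn off automatic gain and normalisation, then calculate the ratio by hand from the raw values.
- If the scans are flat-topped or at the detector limit, the signal is saturated. Restore the old gain and slit widths, or dilute the dye tenfold.
- If they look like a buffer blank, check the shutter, lamp, filters and emission wavelength.
- If both show the same normal spectrum, measure the pH of the standards and remake them in 50 mM buffer. If the trace ignores wavelength altogether, the software may no longer be driving the monochromator or filter wheel.

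A data file from before Monday may have the old settings stored in it, so compare that with a new one. If the settings match and fresh standards still fail, read them on another instrument, then send both results to the manufacturer and ask for a fix or rollback.

Once the standards separate, recalibrate and repeat the nigericin test in potassium-containing buffer, where the 490/440 ratio should rise. Keep this week's files, since they may be recoverable if only the calculation was wrong.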